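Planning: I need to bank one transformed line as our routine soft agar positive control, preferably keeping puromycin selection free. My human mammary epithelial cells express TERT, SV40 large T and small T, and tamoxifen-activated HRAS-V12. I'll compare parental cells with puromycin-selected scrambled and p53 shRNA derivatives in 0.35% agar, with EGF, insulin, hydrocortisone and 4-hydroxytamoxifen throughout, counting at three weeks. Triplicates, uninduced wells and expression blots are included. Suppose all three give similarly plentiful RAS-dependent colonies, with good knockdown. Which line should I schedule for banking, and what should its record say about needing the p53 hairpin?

Before choosing, I should ask whether three similar counts could conceal a difference I care about. A cell scores once its colony passes a size cutoff, so by three weeks a faster line and a slower one can look alike, especially if crowded colonies merge. The hairpin could therefore confer a modest advantage that I would miss. But a positive control only has to give plentiful colonies at my usual endpoint, and the parental cells would have done exactly that.

Could the medium be carrying them? EGF, insulin and hydrocortisone provide generous support, and EGF feeds some of the same pathways as RAS. However, the uninduced wells contain those supplements too, and the colonies depend on induction. Nor does transduction or puromycin selection seem to have picked out an unusual population, since the scrambled derivative behaves like its parent.

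That leaves the question of why good knockdown changes nothing. My blot reports how much p53 protein is present, whereas growth responds to how much is active. SV40 large T binds p53 and disables its transcriptional function, often while stabilising the protein. I can therefore lose most of a strong band while removing very little activity. Equal colony formation is what I should expect in this background, and it cannot show that these cells would transform with functional p53. Settling that would take a different set of lines, and the answer would not alter which one I freeze.

I'll schedule the parental line for banking, and I'm confident in that choice, because it performs as well as either derivative and leaves puromycin available. Its record will say that the p53 hairpin was not required for plentiful RAS-dependent colonies in this TERT, large T and small T background, scored at three weeks in 0.35% agar with EGF, insulin, hydrocortisone and 4-hydroxytamoxifen. It will add that verified knockdown gave no evident increase, most likely because large T already inhibits p53.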